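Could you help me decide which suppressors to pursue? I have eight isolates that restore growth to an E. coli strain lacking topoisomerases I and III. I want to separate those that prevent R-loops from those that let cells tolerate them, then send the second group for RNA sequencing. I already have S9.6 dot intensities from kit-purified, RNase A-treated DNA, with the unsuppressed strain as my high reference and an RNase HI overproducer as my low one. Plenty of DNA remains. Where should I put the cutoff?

Hold off on the cutoff, because these intensities could put isolates in the wrong group. They may include double-stranded RNA, which S9.6 binds and RNase A can miss. A suppressor that eliminates hybrids but retains that RNA would look tolerant. Your low reference offers no protection, since overproducing RNase HI can reduce both sources of signal.

First, remeasure all eight isolates and both references. Set up duplicate 300 ng reactions in RNase III buffer with 2 units of RNase III, and include RNase H in one of each pair. Allow three hours at 37°C, extract with phenol/chloroform, ethanol-precipitate, and probe half of each on a single membrane.

Next, score each isolate as its RNase III intensity minus its own double-digest intensity. Redo any pair with more enzyme if the double digest remains clearly visible.

Then classify using those scores, confirmed in independent cultures. Isolates near the unsuppressed strain are tolerance candidates, and those well below it are prevention candidates, provided the references still separate. Leave intermediate isolates unassigned, because the blot is only semiquantitative. Sequence the consistently high group, remembering that low scorers may still form short-lived R-loops.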